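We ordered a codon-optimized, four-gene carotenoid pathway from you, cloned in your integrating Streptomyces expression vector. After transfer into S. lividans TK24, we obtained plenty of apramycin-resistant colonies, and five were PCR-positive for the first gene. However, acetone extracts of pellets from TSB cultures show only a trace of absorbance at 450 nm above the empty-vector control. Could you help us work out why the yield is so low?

The likeliest explanation is weak expression of one or more pathway genes, but first confirm that the whole insert is present. Apramycin resistance and a first-gene PCR do not exclude a downstream deletion. Run overlapping PCRs across the promoter and all four genes in your five clones, with the supplied plasmid as a control. If anything is missing, check the plasmid from your donor strain and repeat the transfer.

If the insert is intact, scan your extracts from 250 to 550 nm after exchanging them into hexane, because acetone masks the UV region. HPLC with diode array detection is better still. A phytoene peak near 285 nm points to a weak desaturase step, while bands near 445, 470 and 500 nm indicate lycopene and, if your pathway includes one, a weak cyclase. If there are no intermediates, run RT-qPCR on the first and last genes. Little transcript calls for a stronger promoter, such as kasOp*, and a drop along the operon calls for a second promoter. Good transcript levels point toward translation or precursor supply. Codon optimization does not guarantee effective ribosome binding sites, and a GGPP synthase is worth adding if your design lacks one.

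Culture conditions could also contribute, since TSB is often better for biomass than for production. Compare three clones and the empty vector in TSB and a production medium such as R5, using 50 mL in 250 mL baffled flasks at 30 °C. Sample on days two, four and six, normalize to dry weight, and add inducer if your promoter requires it. Matched controls matter because the host's own pigments can interfere.

The quickest check is simply to look at the extracted pellet. If it remains yellow, orange or red compared with the control, recovery is incomplete. Bead-beat freeze-dried mycelium in acetone and methanol under dim light, repeating until no more color comes out.

Should an intact construct remain unproductive, the best fallback is to rebuild the limiting step with its own promoter and ribosome binding site, or substitute an actinomycete homolog.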